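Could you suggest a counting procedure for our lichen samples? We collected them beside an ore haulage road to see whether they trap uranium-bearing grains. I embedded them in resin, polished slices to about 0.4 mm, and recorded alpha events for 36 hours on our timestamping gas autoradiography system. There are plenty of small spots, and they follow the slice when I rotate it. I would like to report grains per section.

Check how each spot behaves over time before calling it a grain. Slices thicker than about 100 µm can carry surface air pockets that give weak false spots, and these rotate with the lichen. Energy spectra will not reliably expose them.

Cut the full 36 hours into about 25 equal intervals and plot each spot's share of counts per interval. Uranium gives a level trace. Pockets usually climb for roughly 4–10 hours before settling, so retain the beginning. Dust and electronic artifacts generally die away, and any artifact may be erratic.

To judge scatter, calculate χ² = Σ(n − m)²/m from the raw interval counts n and their mean m, merging intervals until m exceeds five. The degrees of freedom are the number of intervals minus one. Sparse, flat traces remain undecided.

Look for voids under climbing spots by electron microscopy, and map elements at the level ones. If doubts persist, polish below 100 µm and measure again, accepting some grain loss. Give steady, probably false, and undecided totals separately, along with the thickness.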